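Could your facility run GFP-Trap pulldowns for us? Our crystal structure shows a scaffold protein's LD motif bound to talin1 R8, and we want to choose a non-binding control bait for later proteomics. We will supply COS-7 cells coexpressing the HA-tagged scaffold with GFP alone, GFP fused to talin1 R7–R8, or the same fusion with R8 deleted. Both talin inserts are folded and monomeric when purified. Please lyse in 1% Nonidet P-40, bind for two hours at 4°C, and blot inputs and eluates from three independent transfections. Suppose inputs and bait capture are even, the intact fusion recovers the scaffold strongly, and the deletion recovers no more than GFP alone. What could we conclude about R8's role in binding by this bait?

Yes, this is a straightforward set of pulldowns. In the outcome you describe, even inputs and bait capture rule out the simplest explanations, namely that the deletion sample contained less scaffold or put less bait on the beads. GFP alone defines the background, and three independent transfections guard against one unusual lysate.

The usual worry with a deletion is that it damages what remains. Deleting a domain works most cleanly when domains sit like beads on a string, and R8 is instead inserted into a loop of R7. A badly chosen junction could therefore unfold R7 and destroy a binding site there. However, R8's two ends lie close together, so R7 can close up without it, and you have already found that the deletion insert is folded and monomeric. Misfolding specifically in cells remains conceivable, but nothing here suggests it.

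Endogenous talin could complicate matters if it paired with the baits, but these fragments lack the dimerisation helix. The detergent and washes could remove a weak interaction, so background recovery would not prove that R7 has no affinity at all. They would not undermine the comparison, because the intact fusion binds strongly under identical conditions.

A pulldown from lysate cannot by itself distinguish direct contact from bridging by another protein. Your structure supplies the evidence for direct contact, and the loss of binding is just what it predicts. The deletion does not test the individual contact residues, nor show whether full-length talin has other sites for the scaffold.

We could conclude, with high confidence, that R8 is required for detectable binding of the scaffold by this R7–R8 bait under these conditions, and that R7 alone is insufficient. I would run the experiment as proposed and, given that result, adopt the deletion as your non-binding control. When you interpret the proteomics, describe proteins lost from that control as R8-dependent, since removing the whole domain also removes its other partners, whether or not they use the LD-binding surface.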